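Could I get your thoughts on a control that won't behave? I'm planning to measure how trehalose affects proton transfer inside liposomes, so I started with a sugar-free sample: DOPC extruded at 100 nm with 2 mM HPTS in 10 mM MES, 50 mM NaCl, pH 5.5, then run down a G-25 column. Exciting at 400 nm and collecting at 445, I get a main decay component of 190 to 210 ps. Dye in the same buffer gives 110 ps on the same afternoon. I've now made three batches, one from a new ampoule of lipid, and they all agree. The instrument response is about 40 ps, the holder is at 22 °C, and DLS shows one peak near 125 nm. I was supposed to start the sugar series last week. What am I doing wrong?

Probably nothing. HPTS trapped in phosphatidylcholine vesicles can transfer its proton at roughly half the bulk rate, which shows once the outside dye is removed. Your free dye gives about the expected value, both decays are well resolved by your instrument, and three batches agree. I'd take 200 ps as your liposome baseline and start the sugar series.

The dye is very hydrophilic, but in a vesicle this size, the inner leaflet amounts to over 100 mM lipid relative to the enclosed water, so even weak association with the headgroups could slow proton transfer for much of the dye. That is the likely cause, though it isn't certain. A slow component in the anisotropy decay would support it, but you needn't settle that first.

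For the series, I'd do the following:

1. Hydrate and extrude in each trehalose concentration, perhaps 0, 0.1, 0.25, 0.5 and 0.8 M, because trehalose barely crosses the bilayer. Use the same sugar concentration in the column and cuvette to avoid osmotic stress.

2. Measure free dye in each sugar buffer on the same day. Comparing each series with its own sugar-free value shows whether trehalose acts differently inside vesicles.

3. Keep dye loading, pH and temperature fixed, and measure soon after the column, since leaked dye pulls the decay toward the bulk value.

4. Collect at the magic angle and use the same fitting model and window throughout. Geminate recombination makes HPTS decays nonexponential, so report the mean lifetime and amplitudes as well as the main component.

5. Run dye-free liposomes at the highest sugar concentration, because trehalose can carry impurities that fluoresce in the blue. Correct the viscosity and refractive index in the DLS software too, or the vesicles will appear to grow.

If trehalose shortens the decay in liposomes while lengthening it in buffer, it may be displacing dye from the membrane, and anisotropy at the two ends of the series would test that. Your three batches already give you the zero point and its scatter.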